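Antibodies against 9-O-acetyl-GD3 are meant to detect a sugar-bearing lipid on cells. A protein blot seems a hopeless place to use them, yet extracts of certain leukaemia cells give many bands. Proteins probably carry similar sugar tips, and those delicate-looking groups withstand electrophoresis and transfer to a membrane.

Microbiologists get a similar surprise from two dyes that distinguish live bacteria from dead ones. Stain healthy mycobacteria, fix them in formaldehyde, and nearly all still read as live. Why the dyes stay is unknown. The chemistry differs, but in both cases a detectable trace outlasts a procedure expected to erase it.

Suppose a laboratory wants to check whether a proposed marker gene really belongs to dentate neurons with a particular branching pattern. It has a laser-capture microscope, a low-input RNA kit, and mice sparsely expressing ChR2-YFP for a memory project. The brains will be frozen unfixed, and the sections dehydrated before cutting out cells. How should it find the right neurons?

Here the threatening procedure is dehydration, and the trace is a fluorescent protein fastened to a membrane channel. Dismissing it, as one might dismiss the blot, leads to a nuclear label that shows no branches and so cannot test the claim. Unlike the bacteria, though, these cells get no formaldehyde, and a fixed pilot would mislead by flattering reporters that fail in unfixed tissue.

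Soluble reporters are the ones that fail, apparently leaking away as sections air-dry. Where cell bodies suffice, existing tdTomato or EGFP merits a pilot with fresh embedding and sections kept frozen until rapid dehydration.

ChR2-YFP, however, keeps dendrites visible through drying, ethanol and xylene, so the memory project's mice will serve. Aim for about 10% labelling, cut at 10–12 µm, and rehearse the whole unfixed procedure. Then select by shape at 40×, pooling 100–300 cell bodies per sample.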